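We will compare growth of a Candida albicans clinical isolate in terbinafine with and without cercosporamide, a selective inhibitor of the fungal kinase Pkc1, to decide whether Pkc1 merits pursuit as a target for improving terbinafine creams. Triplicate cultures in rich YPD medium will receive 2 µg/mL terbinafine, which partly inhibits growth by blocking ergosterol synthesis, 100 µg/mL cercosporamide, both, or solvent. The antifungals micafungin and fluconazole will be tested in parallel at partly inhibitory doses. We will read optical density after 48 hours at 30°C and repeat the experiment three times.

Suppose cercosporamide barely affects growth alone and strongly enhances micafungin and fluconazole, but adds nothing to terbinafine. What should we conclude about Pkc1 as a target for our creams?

Strong enhancement of micafungin and fluconazole would suggest that cercosporamide enters the cells and inhibits Pkc1, so inactive compound is an unlikely explanation. It would also make the terbinafine result odd. Terbinafine and fluconazole block the same pathway, and Pkc1 helps cells tolerate ergosterol depletion. They cause different intermediates to accumulate, so a biological difference is possible, but the drugs also differ sharply in their chemistry.

YPD can acidify during growth, which weakens terbinafine, and a 48-hour reading can hide delays. However, partial inhibition by terbinafine alone would show that it is active and that there is room to see more. Cercosporamide might also induce efflux pumps, but the main ones export fluconazole too, so that fits poorly.

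The amount of cercosporamide is harder to dismiss. At 100 µg/mL it is about 300 µM, against about 7 µM terbinafine, a roughly fortyfold excess. It is an aromatic, acidic phenol with limited water solubility, while terbinafine is a very greasy amine that can carry a positive charge. The two could pair up, or terbinafine could partition into cercosporamide aggregates, lowering its free concentration. Fluconazole is far more hydrophilic, and micafungin is soluble and negatively charged, so both would be more likely to escape. Losing free terbinafine could therefore cancel real sensitization while both comparison drugs behaved perfectly. I cannot say that this happens, but your design would not distinguish it from Pkc1 being irrelevant.

You should conclude only that this pair of compounds failed at these doses, and I am fairly confident that dropping Pkc1 would be premature. Test terbinafine across a dose range in a strain with PKC1 deleted or repressed, alongside its parent and a restored control, without cercosporamide. I expect losing Pkc1 to increase sensitivity, and if it does, pursue the target for your creams with a chemically different inhibitor.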